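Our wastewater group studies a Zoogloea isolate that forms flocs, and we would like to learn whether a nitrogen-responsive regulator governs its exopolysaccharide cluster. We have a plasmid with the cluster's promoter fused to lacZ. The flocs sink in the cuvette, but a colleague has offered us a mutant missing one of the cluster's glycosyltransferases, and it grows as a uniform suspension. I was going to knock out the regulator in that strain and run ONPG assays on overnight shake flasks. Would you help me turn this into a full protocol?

Accept the mutant, but build the experiment around your original isolate. A block in polysaccharide synthesis can change how the cluster's promoter responds to a regulator. Having that block in both test and control therefore does not guarantee a fair picture of flocs, where the apparent regulation might almost disappear.

1. Introduce the plasmid into four strains: the original isolate, its regulator knockout, the glycosyltransferase mutant and the double mutant. The first two answer your question.

2. Grow replicate cultures of all four at once, using the medium and mixing in which you see flocculation. An effect in vigorously shaken flasks may not carry over.

3. Collect each culture completely, including settled material, and homogenize it. Check that separate aliquots agree, since flocs can themselves distort the assay and this handling needs validating in your hands.

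4. Compute Miller units as 1000 × (A420 − 1.75 × A550) / (t × V × OD600), where t is reaction time in minutes and V is milliliters assayed. If flocs resist dispersal, lyse thoroughly and normalize all four strains to total protein in the assayed lysate.

5. Within each background, report both the fold change and the absolute change on losing the regulator. Fit a two-way ANOVA to log activity and use the interaction term to compare the fold changes.

6. If the backgrounds agree, use the suspended strains for further work under these conditions. If only they respond, construct them afresh to exclude secondary mutations. Report a reproducible discrepancy as background dependent, without extending it to normal flocs.

7. If the flocculating pair barely responds, examine other matrix components with their own knockouts and fusions. Flocs may need this polymer even if the regulator acts elsewhere.

The evidence behind this precaution is limited and does not come from Zoogloea. Your four strains will show whether there is any discrepancy, and in which direction.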